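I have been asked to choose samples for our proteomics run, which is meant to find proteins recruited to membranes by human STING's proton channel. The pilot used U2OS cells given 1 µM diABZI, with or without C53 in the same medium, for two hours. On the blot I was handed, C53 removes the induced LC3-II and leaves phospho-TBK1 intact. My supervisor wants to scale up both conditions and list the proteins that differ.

What would that list mean? When both compounds arrive together, STING stalls in puncta before the Golgi. Those puncta still activate TBK1, so the blot cannot reassure me. I could end up calling proteins channel-dependent merely because STING never reached their compartment.

I need new samples with matched trafficking. First I'll fix cells at 0, 30, 60, 90 and 120 minutes of diABZI alone and stain STING, GM130 and LC3. For each cell, I'll divide Golgi-overlapping STING intensity by the total. C53 goes in when that fraction peaks and LC3 puncta are still absent, probably near 60 minutes, and stays until harvest at two hours. I can't wait much longer, because it won't undo completed lipidation.

I'll keep agonist-only, C53-only and simultaneous treatments as controls. Labs differ on the trapping, so before booking the run I want confocal images showing whether it happens here, and that STING enters and exits the Golgi with delayed C53. Even then, my hits will be candidates, since the drug could have other effects.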